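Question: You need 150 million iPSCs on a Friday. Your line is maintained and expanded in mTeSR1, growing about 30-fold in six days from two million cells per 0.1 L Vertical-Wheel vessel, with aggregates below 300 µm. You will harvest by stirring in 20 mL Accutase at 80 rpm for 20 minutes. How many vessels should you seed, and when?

Model answer: Oxygen-starved cores are the obvious concern, but are unlikely in aggregates this small.

The calculation equates cells grown with cells collected, although a vigorous treatment separates the two. Such treatments reduce yield whenever part of the material is too delicate to survive. After a medium change, stirred dissociation can lose 30–70% of cells despite good viability, probably through shear, and planning would need recovery measured against a gently digested sample.

That failure requires a medium that leaves the cells vulnerable. These cells stay in mTeSR1, for which this vessel, volume, speed and time give essentially complete recovery. Ordinary arithmetic therefore applies.

Each vessel should supply 2 million × 30 = 60 million cells. Dividing 150 by 60 and rounding up gives three vessels, or about 180 million cells. Seed them on the preceding Saturday, then harvest and count as usual on Friday.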